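Dear colleague,

Grow any population in which only some members bear a load, and the unencumbered tend to inherit the flask. People studying root bacteria often tag a strain with a resistance plasmid and count it on antibiotic plates. Some wild isolates lose the plasmid during unselected growth, untagged descendants accumulate, and a capable competitor is scored as feeble. Any label counted after growth reflects how well it persisted, as well as how common it once was.

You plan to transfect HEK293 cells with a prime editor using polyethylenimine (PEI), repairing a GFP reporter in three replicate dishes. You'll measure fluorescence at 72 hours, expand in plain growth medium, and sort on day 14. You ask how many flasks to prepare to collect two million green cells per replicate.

Your green cells correspond to the tagged bacteria, and those eleven days to growth without antibiotic. The difference is that your label is already chromosomal, so making it more stable won't help. Its carriers probably absorbed the most PEI and DNA, and die or stall while their neighbours divide. Expect their share to drop after 72 hours, even though the repair itself is neutral. Just one missed doubling would turn 20% into 11%, leaving you nearly half short.

Please set the flask number from a pilot, read every three days until the fraction levels off. Divide two million by that late fraction, and allow for sorting losses. Also follow a 1:1 mixture of sorted, recovered green and dark cells for twelve days, which should stay even if delivery is responsible. If the flask count is impractical, try a gentler reagent, then an integrated editor under continuous puromycin. Give that editor a CAG promoter instead of CMV, and if editing disappoints, check its expression before ordering another guide.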